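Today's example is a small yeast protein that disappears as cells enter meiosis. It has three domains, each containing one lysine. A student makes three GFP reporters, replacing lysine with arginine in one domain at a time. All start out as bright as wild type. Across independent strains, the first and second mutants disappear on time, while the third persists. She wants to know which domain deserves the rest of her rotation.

She should pursue the third domain and accept that neither of the other lysines is individually required for removal.

When would we hesitate over a negative result? We would hesitate if a construct carried many substitutions, particularly within one fold. Some of those changes could undo the stabilization produced by another, and the protein would disappear despite having lost the important lysine.

Now count the changes in her constructs. With one lysine per domain, each reporter carries exactly one substitution. There is no second change to cancel the first, and there is nothing to subdivide. Her domain survey has already given her an answer at the level of a residue.

So she carries on with the ordinary follow-up. She counts the fraction of cells retaining signal at a matched meiotic stage in each strain, with wild type alongside, and checks that the persistent protein sits in its usual compartment. She can then report that this lysine controls degradation. To say that ubiquitin attaches there, she will need direct biochemical evidence.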